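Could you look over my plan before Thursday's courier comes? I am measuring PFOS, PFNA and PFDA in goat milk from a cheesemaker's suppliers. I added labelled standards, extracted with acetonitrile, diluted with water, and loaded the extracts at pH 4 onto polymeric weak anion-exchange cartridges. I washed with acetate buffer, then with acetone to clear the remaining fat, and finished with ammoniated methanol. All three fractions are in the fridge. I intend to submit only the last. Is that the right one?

Yes, submit the ammoniated methanol. The time to worry about an acetone wash is when the sorbent is magnetite coated in primary-secondary amine. Acetone alone releases long-chain PFAS from those particles, so the wash becomes the fraction to analyse. You used weak anion-exchange cartridges, loaded under acidic conditions. Their charged amines hold these acids through a neutral organic wash, and ammonia releases them by removing that charge.

Carry on with the normal procedure.

1. Evaporate the basic eluates nearly to dryness under nitrogen and redissolve them in the solvent your analytical laboratory specifies.
2. Transfer them to polypropylene vials without PTFE liners, because fluoropolymers can contribute contamination.
3. Include a procedural blank and a spiked goat milk that went through the same steps.
4. Tell the laboratory which labelled standards you added, and how much, so that it can correct for losses.

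Look for corrected recoveries of 70–120% and relative standard deviations below 20% among replicates. You have no reason to pay for analysis of the washes or to change the extraction.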